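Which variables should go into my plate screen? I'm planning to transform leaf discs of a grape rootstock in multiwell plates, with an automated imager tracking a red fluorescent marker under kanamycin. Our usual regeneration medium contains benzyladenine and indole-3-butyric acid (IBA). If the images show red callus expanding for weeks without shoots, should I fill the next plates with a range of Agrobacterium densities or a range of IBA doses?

Try a different auxin first. Split one inoculated batch between your medium and a version with 0.4 mg/L indole-3-acetic acid (IAA) replacing IBA, under identical selection and lighting. Good ordinary regeneration doesn't guarantee transgenic shoots. Podarok Magaracha grapevine leaves regenerate well with IBA, but after inoculation and kanamycin selection they stall as marker-positive callus, even with more IBA, whereas IAA gives occasional transgenic shoots. Your rootstock may respond differently. Expect low yields, load several hundred discs per medium, and choose by independent red shoots per disc.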